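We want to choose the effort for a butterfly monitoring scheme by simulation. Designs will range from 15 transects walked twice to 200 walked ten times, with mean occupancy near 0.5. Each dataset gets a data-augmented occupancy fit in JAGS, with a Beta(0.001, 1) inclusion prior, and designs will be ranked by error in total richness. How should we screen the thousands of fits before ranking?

Your designs differ in how much they leave unobserved, and that can affect the computation as well as the answer. Precision and ease of sampling are separate things. Where a yes-or-no variable can change only while everything beneath it is zero, adding more things beneath it can hold it in place.

In your model, a butterfly's inclusion indicator can change only while it occupies no transect, an unlikely state with 200 of them. That explanation is untested, but the pattern in this setup is known: richness has its worst R-hat, from above 1.5 to infinity, when almost no species were missed. Sparse surveys tend to mix adequately, yet give wide and often inflated estimates. An automatic R-hat filter would therefore discard fits from your strongest designs and pass misleading ones from your weakest.

Screen with completeness in view. For every dataset, record the fraction of simulated species never detected. Assess the hyperparameters on their own, and treat a high R-hat for richness as a reason to inspect each chain's trace, without dropping the fit or assuming that more iterations will rescue it. Vary the initial indicators among chains, since chains resting at the observed count can look perfectly accurate. Then tabulate the frequency of persistent sticking beside each design's error. Where more than about 15–20% of species go unseen, show bias and interval width too, because convergence there does not make the count reliable.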